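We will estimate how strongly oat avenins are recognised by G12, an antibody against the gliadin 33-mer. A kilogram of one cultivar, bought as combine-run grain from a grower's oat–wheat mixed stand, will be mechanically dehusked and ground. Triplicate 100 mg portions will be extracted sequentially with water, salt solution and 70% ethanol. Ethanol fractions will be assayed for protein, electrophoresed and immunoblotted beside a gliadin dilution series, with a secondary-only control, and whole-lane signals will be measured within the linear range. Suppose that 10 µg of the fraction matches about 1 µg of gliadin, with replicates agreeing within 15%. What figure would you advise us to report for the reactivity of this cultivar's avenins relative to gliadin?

Taken at face value, the blot gives a reactivity of about 10% of gliadin per unit protein. That figure belongs to avenins only if the ethanol fraction is free of wheat, and combine-run grain from a mixed stand will almost certainly contain wheat kernels. Dehusking does not reliably remove them, and their gliadins will extract into 70% ethanol along with the avenins.

Very little wheat would be needed. Gliadins make up roughly 4–5% of wheat grain by weight, whereas avenins make up roughly 1–2% of oats. Around 3–4% wheat would therefore supply 1 µg of gliadin in each 10 µg of extract, accounting for the whole signal even if G12 ignored avenins. A mixed stand could easily contribute more.

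The controls cannot separate these explanations. Triplicates of one flour share its contamination, the secondary-only blot does not identify what G12 binds, and whole-lane measurement adds wheat and oat bands together.

Repeat the work with pure seed, or with individually identified oat kernels cleaned before dehusking and ground on clean equipment. Check the flour by wheat-specific PCR or mass spectrometry.

I would report no figure for this cultivar's avenins from this material. The 10% describes only the extract of a mixed grain lot, and the true avenin reactivity could be far lower, or undetectable.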